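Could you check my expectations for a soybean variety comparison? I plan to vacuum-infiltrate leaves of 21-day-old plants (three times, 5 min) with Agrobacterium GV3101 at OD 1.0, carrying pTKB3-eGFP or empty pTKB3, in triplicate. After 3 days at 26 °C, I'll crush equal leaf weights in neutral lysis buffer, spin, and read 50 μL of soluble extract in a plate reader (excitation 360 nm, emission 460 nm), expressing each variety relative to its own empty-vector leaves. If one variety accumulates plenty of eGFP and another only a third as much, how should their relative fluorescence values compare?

A threefold difference in eGFP can only show up if eGFP supplies an appreciable part of the reading, and your wavelengths work against that. It excites maximally near 488 nm and emits near 507 nm. It absorbs weakly at 360 nm and emits essentially nothing at 460 nm, so even a fairly broad emission filter would collect very little. Those settings suit blue fluorophores such as 4-methylumbelliferone in a GUS assay.

Soybean extract, meanwhile, contains phenolic compounds that fluoresce well in that channel, and their amounts vary with variety, wounding and the response to Agrobacterium. These will dominate the reading. Dividing by empty-vector leaves cancels much of the shared background, but it cannot recover an undetected signal. Any extra stress from eGFP expression could also shift the ratio and look like a varietal difference in accumulation.

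Even at the right wavelengths, that division wouldn't cancel everything. The ratio is one plus the eGFP signal divided by that variety's background, so a variety with twice the background would seem to have half the increase at equal eGFP.

As planned, expect both varieties to come out near 1, with no dependable 3:1 relationship or even ranking. Read instead at about 480 nm excitation and 515–520 nm emission, subtract each variety's empty-vector value, and calibrate with purified eGFP spiked into each variety's control extract to correct for quenching. The corrected amounts should then compare at about 3:1.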